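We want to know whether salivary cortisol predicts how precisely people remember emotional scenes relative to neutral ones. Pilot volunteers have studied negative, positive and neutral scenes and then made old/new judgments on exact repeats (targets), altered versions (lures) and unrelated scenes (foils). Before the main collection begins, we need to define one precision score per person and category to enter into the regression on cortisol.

Each response to a lure arises in two stages. The lure brings its original to mind with probability r, and the person then notices the change with probability c. Ignoring guesses, two routes end in "new":

P(new | lure) = rc + (1 − r).

Only rc reflects precision. The second term is failed retrieval, which grows as memory worsens. If targets are retrieved with probability t, subtracting P(new | target) leaves rc + (t − r). The contamination survives whenever lures are poorer reminders than repeats, so a cortisol slope could reflect either term. Neither confidence ratings nor matched lure similarity separates them.

The route rc therefore needs its own response, and the procedure follows from that.

1. Offer "old" for identical scenes, "similar" for scenes resembling a studied one, and "new" for completely new scenes. Script the instructions so that everyone interprets "similar" alike.
2. People sometimes guess "similar," so include foils in every category to estimate that tendency.
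3. For each person and category, calculate P(similar | lure) − P(similar | foil). Compare categories with a repeated-measures analysis, and regress the emotional-minus-neutral differences on cortisol.
4. Calculate recognition separately as P(old | target) − P(old | foil).
5. Report P(new | lure) − P(new | target) only for comparison with earlier work. With rc removed, it approximates t − r, which explains why it shrinks and can rank categories in reverse.
6. Tabulate all responses. Lures diverted to "old" suggest confusion, lures diverted to "new" suggest failed retrieval, and targets often called "similar" suggest uncertainty.
7. Before crediting valence, obtain independent arousal ratings for every scene, including foils. Within each valence, compare high- and low-arousal halves matched on valence ratings.

This model is a simplification, and neither index directly measures neural pattern separation. Support comes mainly from young adults tested immediately after a few seconds' viewing per scene, so pilot any other timing or age group.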